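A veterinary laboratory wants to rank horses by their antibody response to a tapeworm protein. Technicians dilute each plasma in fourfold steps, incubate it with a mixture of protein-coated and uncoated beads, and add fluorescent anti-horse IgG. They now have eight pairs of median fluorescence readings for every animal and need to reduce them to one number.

Keep the height of each horse's curve in that number. The reason follows from how the readings arise.

Fluorescence reports bound antibody plus background. Subtract the uncoated-bead reading and, assuming negligible remaining baseline, model the signal at reciprocal dilution d as

y(d) = H / (1 + (d/EC50)^s),

where H is the plateau and s is the slope.

If antigen alone fixed H, additional antibody would only increase EC50. Yet polyclonal plasmas can have plateaus that lie orders of magnitude apart.

Now replace H with H/100. Every reading shrinks a hundredfold, but the half-height still occurs at d = EC50. The midpoint cannot detect the change.

By contrast, integrating over a fixed dilution range gives

Area = H × ∫ 1 / (1 + (d/EC50)^s) d(log d),

which retains H. A reading near the plateau also retains it, because there y ≈ H. Therefore, report this area, or log(coated / uncoated signal) at about 1/100.

The algebra neither explains unequal plateaus nor proves proportionality to concentration. Experimental support is narrow, so inspect unscaled equine curves and check the ranking against an independent quantitative assay.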